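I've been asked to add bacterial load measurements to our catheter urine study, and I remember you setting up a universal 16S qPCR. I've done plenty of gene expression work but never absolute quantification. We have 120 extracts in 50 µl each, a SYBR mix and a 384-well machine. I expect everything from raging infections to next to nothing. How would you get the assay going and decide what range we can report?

I'd use a standard curve and let the blanks set your lower limit, since reagents contain bacterial DNA.

1. Choose published short-amplicon primers, such as 338F/518R, and check human DNA for cross-amplification.
2. Dilute a quantified synthetic 16S fragment tenfold from 10 million to 10 copies per reaction, using carrier tRNA.
3. Run 10 µl triplicates with 2 µl template and 300 nM primers, including standards, no-template controls and extraction blanks on each plate. Aim for 90 to 110% efficiency and check melt curves.
4. Pilot a dozen extracts neat and diluted tenfold. A shift well below 3.3 cycles suggests inhibition.

Report within the linear, reproducible range and at least tenfold above blanks. Dilute anything higher, and label anything lower as below quantification. Convert to 16S copies per ml using elution and urine volumes.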